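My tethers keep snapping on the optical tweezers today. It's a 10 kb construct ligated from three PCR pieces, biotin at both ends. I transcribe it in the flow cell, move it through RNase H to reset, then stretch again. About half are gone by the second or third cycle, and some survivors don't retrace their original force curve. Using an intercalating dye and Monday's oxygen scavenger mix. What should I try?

My best bet is photodamage from the dye, made worse by tired scavenger. Make the mix fresh, check its pH (glucose oxidase acidifies it), and run a few tethers with no dye or excitation light. These are the causes I'd consider, in order:

1. Excited dye nicks the DNA, so strands peel under tension and eventually break. Image only at the end, with minimal dye and light, and add 1 to 2 mM Trolox. Intercalators also bind more under force, which can shift curves without any damage.

2. The construct may already be nicked at unsealed junctions or from UV during gel extraction. Look for strands shorter than 10 kb on an alkaline gel. If they match your pieces, check that the ends are phosphorylated and religate with fresh ATP.

3. The reset may be incomplete. Nicks can encourage R-loops, and RNase H won't reliably remove stalled polymerase. Check that the channel contains about 3 to 5 mM magnesium, digest longer, and follow with a brief 0.5 M NaCl wash. Compare curves in the same buffer. At a nontemplate nick, the displaced strand can also fold on itself, so even complete digestion may leave a single-stranded gap that could alter the curve. If longer digestion doesn't help, concentrate on eliminating nicks.

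4. The biotin attachments may be failing. Hold below 5 pN during incubations, keep pulls below about 30 pN if your measurement allows, and lower the trap power.

To separate these quickly, take five to ten tethers through three cycles with stretching alone, then repeat with dye and light, and finally with the enzymes but no dye. Losses from stretching alone implicate the construct or attachments, while losses only under illumination mean photodamage. If the enzymes are required, try RNase H on untranscribed DNA to check for contaminating nuclease.

Look at any movies you already have, too. DNA left on both beads means an internal break, whereas the whole molecule recoiling onto one suggests a failed attachment.

If you need data today, use a fresh tether for each transcription and discard any with an abnormal first curve. For the next batch, consider a single 10 kb PCR with multiply biotinylated primers.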